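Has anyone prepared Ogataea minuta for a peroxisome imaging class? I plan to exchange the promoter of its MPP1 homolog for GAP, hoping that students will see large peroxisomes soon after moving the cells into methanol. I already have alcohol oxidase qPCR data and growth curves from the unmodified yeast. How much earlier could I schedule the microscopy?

Activators of this family are themselves induced by methanol, so the level your construct must reach is the induced one. GAP is strong on glucose, but its output can sag after the switch. With one GAP-driven copy as the sole source, target genes are underexpressed: Komagataella phaffii grows slowly on methanol, and Candida boidinii does not grow. Your cells could therefore be ready later, or never. The evidence covers few strains and may not transfer to O. minuta, so check before booking microscopes.

Make confirmed one-, two- and three-copy versions, plus a deletion rescued with the gene's own promoter. Compare activator, alcohol oxidase and DAS RNA hourly through the first four hours, using ACT1 and the glucose-grown rescue strain as references. Then record growth and formaldehyde over several days. For formaldehyde, combine equal volumes of supernatant and Nash reagent, hold at 30°C for 30 minutes, and read at 410 nm against 0.04–0.2 mM standards.

Use the fewest copies giving normal growth and clearance. If students will compare methanol concentrations, leave the promoter alone, since additional copies may recover growth without that response.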